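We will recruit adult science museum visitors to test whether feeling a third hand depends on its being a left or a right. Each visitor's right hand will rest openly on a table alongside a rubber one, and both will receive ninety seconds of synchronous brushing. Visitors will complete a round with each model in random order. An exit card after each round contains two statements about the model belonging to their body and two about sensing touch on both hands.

Our primary score will average only the two ownership statements. We will compare it between right and left models using a paired t-test, reporting the mean difference and its confidence interval.

We will not total the card. Visitors who can see their real hand may sense touch on both hands almost equally with either model, despite owning the left one less, so including those answers could mask a real effect. Because this pattern has limited support, we will estimate the touch difference separately as a secondary result.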